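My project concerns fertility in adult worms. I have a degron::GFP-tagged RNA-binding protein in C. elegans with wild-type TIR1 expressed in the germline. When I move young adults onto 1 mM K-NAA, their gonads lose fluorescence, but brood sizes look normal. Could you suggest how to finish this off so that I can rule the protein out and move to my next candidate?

Your brood counts reflect auxin directing TIR1 to destroy the protein, while imaging reports only the visible pool. In larvae, IAA and K-NAA can both clear GFP yet give different phenotypes, with neither consistently stronger. That evidence is limited, so test whether it extends to fertility.

Count broods from age-matched adults on 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain plates. Treat the TIR1-only parent identically. A repeatable, target-specific drop on either auxin keeps your candidate. Set it aside only if both give normal broods with confirmed depletion.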